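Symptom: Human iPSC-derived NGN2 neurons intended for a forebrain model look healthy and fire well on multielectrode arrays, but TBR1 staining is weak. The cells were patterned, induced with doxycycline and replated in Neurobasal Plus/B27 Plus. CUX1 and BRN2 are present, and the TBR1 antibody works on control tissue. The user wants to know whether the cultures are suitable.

Likely cause: The neurons met Plus too early. Just after induction, it raises posterior genes and lowers TBR1 despite earlier patterning. Retinoids in the supplement are suspected, but this is unproven. Firing does not establish identity, and even unpatterned NGN2 neurons express CUX1 and BRN2.

Remedy: Start a new batch and keep it in standard Neurobasal with vitamin A-free B27 for seven days after replating, retaining your usual additives. Then move to Plus, exchanging half every four to five days. By that age, Plus supports strong firing with little effect on gene expression.

If FOXG1 is also low: Make sure patterning ends before doxycycline begins. Use 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days. Correcting the medium alone will not confer forebrain identity.

Confirmation: Two weeks after replating, look for FOXG1 and TBR1 in roughly four-fifths of cells, with little HOXA1 or PRPH. This guidance rests on a handful of lines, so compare sister wells receiving Plus at once, after a week or not at all.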